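A worm biochemist would naturally assume that a gentle clearing spin removes only rubbish. Without detergent, though, it also pellets membranes and their proteins. If a mutant shifts more of a protein into that pellet, a blot of the liquid suggests depletion although the total hasn't fallen.

My reading on diseased aorta is similar. Enriching the matrix protein versican by charge retains molecules bearing sugar chains, while cleaved end fragments without them wash out earlier. That end of the protein is then underrepresented. In both cases, the property being studied helps decide what gets kept.

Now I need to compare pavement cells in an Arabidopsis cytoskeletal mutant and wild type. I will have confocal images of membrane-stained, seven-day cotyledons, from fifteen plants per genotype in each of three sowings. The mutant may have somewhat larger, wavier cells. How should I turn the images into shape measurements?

Whatever picks my cells is my fractionation step, and cells left without outlines are my discarded pellet or early fraction. The analogy can't tell me which ones go missing, but PaCeQuant can give smaller, rounder values, probably because it under-detects large, highly lobed cells. That would pull this mutant toward wild type, and I could dismiss a real phenotype. Happily, my discards stay in the images.

So I'll select cells independently of the software. With genotypes hidden, I'll draw a diagonal across each field and trace every complete, in-focus cell touching it in ImageJ, about 100 per genotype per sowing. I'll compare area, circularity and solidity with plants as replicates, and run PaCeQuant alongside. Because diagonals themselves favour big cells, I'll also compare detected and missed cells within my traced set. If detection depends on shape, I'll report the traced measurements.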